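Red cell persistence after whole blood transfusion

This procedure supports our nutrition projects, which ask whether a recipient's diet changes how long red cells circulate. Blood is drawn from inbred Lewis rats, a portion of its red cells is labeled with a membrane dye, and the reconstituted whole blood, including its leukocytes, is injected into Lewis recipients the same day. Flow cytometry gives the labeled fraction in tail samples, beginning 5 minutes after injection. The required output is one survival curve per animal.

Use the 5-minute sample as 100%. That convention fails for human leukocyte-enriched blood in NSG mice, because early sequestration puts the reference in a trough and later values climb above it. Here, fresh cells pass between rats of one inbred strain. Such cells are not appreciably sequestered, even when leukocytes accompany them, and ordinary normalization applies.

1. Handle the blood gently and inspect the last labeling wash for hemolysis. Cells injured during preparation are removed early and would make survival look poor.
2. Run labeled and unlabeled cells through the cytometer before injecting. The populations need enough separation to remain distinct if the dye dims over the following weeks.
3. Give the same volume per unit of body weight, using one pool for all diet groups. This keeps differences between preparations out of the comparison.
4. Collect the reference at 5 minutes from a site away from the injection. The cells have mixed by then, and a separate site avoids picking up residual inoculum.
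5. Take small samples at 24 hours and then weekly for about nine weeks. Rat red cells live for roughly two months, so a short series would miss most of the decline.
6. Divide each labeled fraction by that rat's reference fraction and multiply by 100. Using each animal's own value cancels small differences in the delivered dose.
7. Record body weight and hematocrit throughout, and use adults where possible. Growth expands the red cell pool and lowers the labeled fraction even without cell loss.
8. Report each curve with its observed time to 50%, and check any fitted value against it. A poorly chosen model can shift the estimate considerably.

Expect a slow, steady fall. When weights and hematocrits are comparable, interpret a steeper curve as faster removal of red cells.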